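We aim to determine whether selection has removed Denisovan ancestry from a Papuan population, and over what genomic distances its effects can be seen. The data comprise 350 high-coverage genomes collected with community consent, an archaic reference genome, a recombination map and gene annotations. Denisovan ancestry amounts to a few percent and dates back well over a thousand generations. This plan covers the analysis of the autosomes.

The decisive step will be to measure, scale by scale, how well three different callers agree on these same genomes. Averaged maps of old, rare ancestry may correspond only weakly at tens to hundreds of kilobases, with good correspondence requiring several megabases. Adding participants cannot reveal tracts that are always missed. Because the evidence supports no universal cutoff, we will determine ours directly.

**Preparation.** Each caller will supply frequencies from mean posteriors and from calls thresholded at 0.5, 0.7 and 0.9. These maps and log-transformed recombination rates will be interpolated onto a common, evenly spaced grid. Any analysis of timing will use genetic distance.

**Decomposition.** Fixed windows confound scales, so each chromosome will undergo a maximal overlap Haar wavelet transform. For two signals with coefficients x and y at one scale, the variances are mean(x²) and mean(y²), and ρ = mean(xy)/√[mean(x²)mean(y²)]. Chromosomes long enough to contain the scale will be weighted by length. Intervals will come from a leave-one-chromosome-out jackknife.

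**Comparisons.** We will estimate ρ between ancestry maps before estimating it between each map and recombination. The overall correlation will be partitioned into ρ√(pq) per scale, with p and q denoting that scale's fraction of each signal's variance, plus among-chromosome and leftover scaling terms.

**Decision rules.** Selection against Denisovan ancestry will be inferred only from positive correlations that hold across callers and thresholds and withstand a check for confounding by gene density. Negative fine-scale correlations will be labeled suspected artifacts. Tracts are longer and more readily called where recombination is low, which can reverse the sign under some settings. A true reversal of selection cannot be excluded, and agreement cannot rule out a bias common to all callers.

**Reporting.** At reliable scales, ρ² will serve as an approximate minimum for the fraction of ancestry variance caused by selection, because drift does not systematically track recombination.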